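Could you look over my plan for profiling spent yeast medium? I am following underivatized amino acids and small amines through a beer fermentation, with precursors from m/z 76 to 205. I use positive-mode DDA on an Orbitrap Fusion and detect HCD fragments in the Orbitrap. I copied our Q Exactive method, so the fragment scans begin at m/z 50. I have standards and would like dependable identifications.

Your scan range is suitable, so keep the start at m/z 50. Copying that value to a Fusion can cause trouble when a method includes larger metabolites, because fragments above roughly five times the first mass may be poorly detected. For a start of 50, that means ions beyond about 250. Your heaviest precursor is 205, so all your precursors and their fragments fall within the useful range.

Raising the start would cost you information. Proline, valine and lysine give helpful fragments at m/z 70, 72 and 84, respectively, and a start of 85 would discard all three.

Run your standards with stepped normalized collision energies of 10, 30 and 50%. A surviving precursor at 15–45% of the base peak usually signals an informative spectrum. Then compare each spectrum head-to-tail with its reference over the shared mass range. The fivefold figure is approximate and experience varies among labs, so confirm in that comparison that your largest standard shows its expected heavy ions. After that, go ahead with the fermentation samples.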